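A hasty reader would say that young brain organoids lack the enzyme that activates thyroid hormone, since no product turns up in their medium. Yet disrupted tissue makes it. Intact cells possibly hold on to it or degrade it. When detection takes an additional step, a blank may mean only that this step failed.

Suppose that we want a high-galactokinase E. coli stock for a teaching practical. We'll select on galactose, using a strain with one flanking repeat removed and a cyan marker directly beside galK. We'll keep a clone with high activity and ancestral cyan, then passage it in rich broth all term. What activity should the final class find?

You may expect it to stay high, thinking that we chose a promoter mutant. But we too are relying on a blank. The hormone had to reach the medium, and our duplication has to reach the marker. One that ends sooner is invisible, and just as useful on galactose. Add a particular fact about tandem copies, that they readily collapse, and you can see that activity may drift back towards the ancestor's.

Removing the repeat doesn't protect us, because duplications also form without it, and can beat promoter mutations. Ancestral cyan therefore leaves the forecast open. Before choosing the stock, measure galK by qPCR against a distant single-copy locus, alongside the ancestor. Keep a single-copy clone with a sequenced promoter change, and confirm that change by reconstruction.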